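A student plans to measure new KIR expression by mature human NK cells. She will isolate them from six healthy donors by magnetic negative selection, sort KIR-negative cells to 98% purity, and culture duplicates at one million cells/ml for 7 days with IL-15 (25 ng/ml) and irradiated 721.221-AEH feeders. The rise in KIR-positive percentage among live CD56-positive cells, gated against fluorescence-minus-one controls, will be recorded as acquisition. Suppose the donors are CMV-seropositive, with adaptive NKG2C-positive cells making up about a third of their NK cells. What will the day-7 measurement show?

The 721.221-AEH feeders express HLA-E, which stimulates cells bearing NKG2C and inhibits those bearing NKG2A. Adaptive NKG2C-positive cells mostly carry self-specific KIR, whereas KIR-negative NK cells are largely NKG2A-positive. In these donors, the culture therefore favours the very cells that make up much of the sort's impurity.

A 2% impurity would matter little if all cells grew equally, but here they will not. As a rough illustration, suppose half of the contaminants are adaptive cells, or 1% of the culture. Four or five divisions in a week would expand them 16- to 32-fold. If the remaining cells expanded two- to fourfold, the adaptive contaminants would reach about 4–14% of the total without any cell switching on a new KIR. That is comparable to the acquisition she hopes to measure.

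The KIR-positive percentage will probably rise clearly by day 7, with many of the positive cells being NKG2C-positive and dominated by a donor's self-specific KIR. IL-15 can also induce real KIR expression, so the rise will be a mixture that she cannot record as acquisition. Fluorescence-minus-one controls set the gate but reveal nothing about ancestry.

She should re-sort to higher purity and add back 2% distinctly labelled, autologous KIR-positive cells to parallel wells to measure their outgrowth. Cultures with IL-15 alone would reduce the selective advantage, and clones grown from single, index-sorted KIR-negative cells would provide the strongest evidence of new expression.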